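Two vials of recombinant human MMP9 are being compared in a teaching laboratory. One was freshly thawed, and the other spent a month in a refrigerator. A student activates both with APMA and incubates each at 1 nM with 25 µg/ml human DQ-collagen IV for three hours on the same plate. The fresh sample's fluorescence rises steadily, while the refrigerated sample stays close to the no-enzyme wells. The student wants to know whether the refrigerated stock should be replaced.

Question 1. When can a flat trace on this substrate conceal an active MMP9 preparation?

It can do so when the enzyme is mouse MMP9. At 1 nM, human enzyme digests human collagen IV, whereas active mouse enzyme is expected to remain at baseline. The evidence is limited, so anyone comparing those species should confirm the pattern and measure relative activity on gelatin or a quenched peptide.

Question 2. Could that explain the student's result?

No, it could not, because both vials contain human MMP9. This enzyme is suited to the substrate, and the fresh sample shows that the collagen, buffer and reader all worked. The ordinary interpretation holds: after the same activation treatment, the refrigerated preparation has very little activity.

Question 3. How should the student finish the job?

The student should use the existing collagen data, subtract the no-enzyme slope from each sample slope, and divide by 1 nM. Provided replicate wells agree, the refrigerated stock should be replaced. A second substrate is unnecessary for this decision.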